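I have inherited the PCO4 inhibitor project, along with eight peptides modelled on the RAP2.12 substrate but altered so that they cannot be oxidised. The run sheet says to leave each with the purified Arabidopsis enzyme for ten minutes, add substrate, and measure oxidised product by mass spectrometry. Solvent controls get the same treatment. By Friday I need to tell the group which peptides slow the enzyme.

Rates collected this way come from enzyme that has already met a mimic. That can speed PCO4 up several-fold, possibly through a lingering conformational change, so an inhibitor could look like an activator. My solvent control never sees the mimic and cannot correct for this.

I will put each candidate in the substrate mix so that both arrive together, and run preincubation separately. For each order, I will divide the candidate rate by its own solvent rate. Hits must fall below one, beyond control scatter, with simultaneous addition.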